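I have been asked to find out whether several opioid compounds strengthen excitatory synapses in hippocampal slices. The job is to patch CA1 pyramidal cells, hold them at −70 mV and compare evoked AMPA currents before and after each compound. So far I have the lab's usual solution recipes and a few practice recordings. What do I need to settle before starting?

My internal needs 100 µM spermine, even at −70 mV. Otherwise, dialysis removes the polyamines restraining calcium-permeable AMPA receptors, and currents can more than double before I add anything. That could hide enhancement by δ agonists or tianeptine, which apparently relieve the same block, independently of GABA-A inhibition.

Labs disagree, so I will record from break-in and alternate cells with and without spermine. Direct µ enhancement is especially doubtful. For those compounds, I will also compare field responses with and without GABA-A blockade, since losing the effect under blockade suggests disinhibition.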